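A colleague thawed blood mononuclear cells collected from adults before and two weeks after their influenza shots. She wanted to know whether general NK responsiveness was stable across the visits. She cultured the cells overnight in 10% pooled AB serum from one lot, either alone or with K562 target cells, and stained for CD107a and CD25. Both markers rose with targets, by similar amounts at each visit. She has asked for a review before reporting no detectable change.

Reading only CD107a and CD25 in one serum pool is the usual approach, and it can miss a vaccine effect when the stimulus is influenza antigen. Adult serum contains anti-influenza IgG that already supports both markers at baseline. That CD25 response also needs type I interferon, but not detectably IL-2. Such experiments call for IFN-γ measurements in intact and protein G-depleted portions of one lot, stratified by cytomegalovirus status. Antibody effects need CD107a measured with paired pre- and post-vaccination plasma on the same cells, separately by vaccine type. Laboratories report mixed results, so anyone using antigen should check those dependencies locally.

Her wells, however, contain no influenza antigen. K562 cells trigger NK cells directly through activating receptors, and the pool's anti-influenza IgG has no antigen to bind. Neither depletion nor a plasma comparison is needed for her question.

She should go ahead, subtracting each cells-only control and reporting the within-donor difference between visits with its confidence interval. Her conclusion stands as a statement about responsiveness to K562 targets.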